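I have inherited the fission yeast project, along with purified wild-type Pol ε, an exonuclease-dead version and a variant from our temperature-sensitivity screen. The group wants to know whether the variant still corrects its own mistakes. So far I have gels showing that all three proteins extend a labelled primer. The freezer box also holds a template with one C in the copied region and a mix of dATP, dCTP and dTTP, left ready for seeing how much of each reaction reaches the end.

I shouldn't rest the answer on that template. With dGTP omitted and the other dNTPs at 200 µM, wild-type human Pol ε passes C about as readily as exonuclease-dead enzyme, mostly by inserting A. If ours does likewise, a defective variant could look normal. New flanking bases or 80 µM dNTPs are unlikely to rescue the comparison. The evidence is narrow, labs disagree and yeast may differ, so I'll pilot both controls on all four bases.

1. I'll build templates with a unique A, G or T, omitting dTTP, dCTP or dATP respectively. These will carry the proofreading comparison. C may still expose a strong mutator.
2. I'll supply each remaining dNTP at 200 µM, since physiological levels can hide the gap between controls.
3. I'll match polymerase activities with all four dNTPs and use a several-hundredfold excess of primer-template, so that stalled products are rarely rebound.
4. I'll sample every minute for four minutes. The human enzyme is assayed at 37 °C, but I need a temperature that our variant tolerates.
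5. I'll calculate percent bypass as 100 × full-length / (full-length + stalled), leaving out unextended primer.
6. I'll average the time points only if products accumulate, ample primer remains and the percentage holds steady. If it climbs, I'll cut enzyme or time.

High wild-type bypass wouldn't by itself condemn the preparation. I'd test excision of a mismatched primer without dNTPs and repeat with independent nucleotide and template batches. Then I'd extend a biotinylated primer, capture it on streptavidin, digest leftover single strands with exonuclease VII, heat off the template and sequence alongside a four-dNTP control. G opposite C would suggest stray dGTP or template carryover. A would support misincorporation, although deaminated template gives A too.

My report will rank the enzymes under forced conditions, without claiming mutation rates in living yeast.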